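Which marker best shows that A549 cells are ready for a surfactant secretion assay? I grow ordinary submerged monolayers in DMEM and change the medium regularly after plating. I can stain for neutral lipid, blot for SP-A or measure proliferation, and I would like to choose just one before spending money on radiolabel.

None of those can tell you. Neutral lipid staining picks up the sterol esters that ageing cells store. SP-A is high near the secretory peak, but it rebounds in old cultures that secrete badly. Proliferation also falls as a crowded monolayer deteriorates. Waiting for these signs tends to give you dying cells with weak metabolism.

Go by time since seeding instead. From roughly 3,000 cells per square centimetre, expect the most secretion per unit protein near day 7. Phosphatidylglycerol synthesis fades progressively and is scarcely measurable by day 25, so consider day 4 if that is your main readout.

Give 0.5 µCi/mL carbon-14 acetate without serum for the final 48 hours. Extract the medium, multiply its lipid counts per millilitre by its volume, and divide by the protein in the cell layer. Spend your staining effort on annexin V and propidium iodide in a nonradioactive companion well, because damaged cells shed membrane lipids.

The late deterioration is better established than the precise optimum. With another density or medium, try days 4, 7 and 10 first.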